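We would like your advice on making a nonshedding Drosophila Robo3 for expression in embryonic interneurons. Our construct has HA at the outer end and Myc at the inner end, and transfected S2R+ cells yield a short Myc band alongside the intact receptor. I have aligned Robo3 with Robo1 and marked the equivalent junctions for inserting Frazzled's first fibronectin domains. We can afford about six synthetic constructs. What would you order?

Hold the order until you know where Robo3 is cut. The replacement you marked protects Robo1, but in cell culture Robo3 goes on being cleaved and loses detectable association with RPTP69d, which normally elevates its surface level. Poor repulsion could then mislead you about shedding. Different junctions might behave differently, but you would have to test them.

1. Blot lysates and medium for both tags. Purify the Myc fragment and identify its new terminus by mass spectrometry.
2. Order five small deletions or substitutions around that position, leaving the fibronectin domains as intact as possible. Make the Frazzled chimera your sixth construct, as a negative control for RPTP69d binding.
3. Match expression to wild type. Keep variants that release less HA and have a clearly smaller fragment share of the combined fragment and full-length Myc signal.
4. Require co-immunoprecipitation with both RPTP69d and Slit. Measure surface-biotinylated receptor over input with and without RPTP69d, and insist on the wild-type increase. Surface presence alone is insufficient.
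5. Take only successful variants into flies, and confirm resistance in embryonic nerve cords.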